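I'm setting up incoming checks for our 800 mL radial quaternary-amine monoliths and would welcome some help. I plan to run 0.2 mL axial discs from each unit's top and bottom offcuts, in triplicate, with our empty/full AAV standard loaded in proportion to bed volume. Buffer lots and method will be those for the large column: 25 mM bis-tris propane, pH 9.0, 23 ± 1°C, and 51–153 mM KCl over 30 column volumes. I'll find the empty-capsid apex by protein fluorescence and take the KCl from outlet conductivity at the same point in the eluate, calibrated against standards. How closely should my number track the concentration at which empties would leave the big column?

The obvious worry is that a tiny axial disc is a poor stand-in for a radial bed 4,000 times larger. In a linear gradient, however, elution salt depends mainly on the surface chemistry, the buffer and the gradient slope per bed volume. You have matched the buffer, slope and relative load, and the offcuts come from the same polymer. Transport in monoliths is mostly convective, so the changing velocity across a radial bed should affect peak width more than apex position.

Dead volume is proportionally much larger for the disc, and would matter if you inferred salt from the pump programme. Your gradient rises by 3.4 mM per column volume, so an uncorrected millilitre would mean 17 mM. Reading outlet conductivity at the same point in the eluate removes that delay. What remains is alignment between the detectors, where a 50 µL error is worth only about 0.85 mM, and some mixing, which rounds the ends of a 6 mL gradient more than it alters the middle. It would take nearly 0.2 mL of misalignment to shift the result by 3 mM.

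The offcuts could also differ from the interior if polymerisation or functionalisation were uneven. Sampling both ends will reveal a lengthwise trend, although not a difference confined to the core. Nothing you describe suggests such a defect, so I would not expect it to dominate.

Your number should track the large column closely, as a rough estimate within 1–3 mM KCl, provided you read both as outlet concentration at the empty-capsid apex. That makes it a sound incoming check. Use the mean of the top and bottom results, and investigate units whose ends disagree beyond your triplicate scatter. Peak width and empty/full resolution may transfer less exactly, because they also depend on the housing and flow distribution.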